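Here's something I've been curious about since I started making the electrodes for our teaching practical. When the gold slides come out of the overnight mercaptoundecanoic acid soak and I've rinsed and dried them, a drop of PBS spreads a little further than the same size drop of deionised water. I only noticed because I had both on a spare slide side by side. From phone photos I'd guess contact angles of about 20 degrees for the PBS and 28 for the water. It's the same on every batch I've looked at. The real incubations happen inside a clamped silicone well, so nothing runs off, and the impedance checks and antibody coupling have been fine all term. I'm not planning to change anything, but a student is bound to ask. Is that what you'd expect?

Yes, that's what I'd expect. Mercaptoundecanoic acid leaves a surface of carboxylic acid groups, which becomes more wettable as they ionise.

- PBS holds the pH near 7.4, so a fair share of the groups become charged carboxylates, which attract water strongly. Its salt also screens repulsion between neighbouring charges, making ionisation easier.
- Deionised water is unbuffered and usually around pH 5.5 to 6 from dissolved carbon dioxide. Acids packed into a monolayer are harder to ionise than in solution, so most stay neutral.

Phone estimates at such low angles can be off by several degrees, so trust the consistent direction more than the exact gap. With good impedance checks and coupling, there's no reason to change anything.

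For the student, you could say: "The buffer takes protons off the surface and leaves it charged, and water spreads better on a charged surface." For a quick demonstration, put equal drops of pH 3 and pH 10 buffer on a freshly rinsed spare slide. The alkaline one should spread further.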